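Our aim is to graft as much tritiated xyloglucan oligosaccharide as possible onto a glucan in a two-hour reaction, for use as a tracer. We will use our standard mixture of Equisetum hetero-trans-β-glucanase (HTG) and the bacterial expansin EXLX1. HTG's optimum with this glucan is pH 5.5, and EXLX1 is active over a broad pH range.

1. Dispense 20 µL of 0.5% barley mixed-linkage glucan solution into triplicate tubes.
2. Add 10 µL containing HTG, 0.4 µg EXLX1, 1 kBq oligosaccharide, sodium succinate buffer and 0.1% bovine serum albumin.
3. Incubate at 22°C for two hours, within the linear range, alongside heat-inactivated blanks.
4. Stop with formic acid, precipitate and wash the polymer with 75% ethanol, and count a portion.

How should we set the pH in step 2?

The only reason I can see to move away from pH 5.5 would be if EXLX1 contributed more at another pH than HTG lost. Expansins loosen noncovalent contacts in cellulose and cell walls, which can expose chains that an enzyme could not otherwise reach. Here the donor is barley mixed-linkage glucan already in solution, so I expect little for EXLX1 to open up. Even if it helps slightly, its broad activity range gives me no reason to compromise on its behalf. It could also protect dilute HTG simply by being extra protein, but the albumin already serves that purpose.

Next I ask whether the quoted optimum applies to these tubes. It was obtained with this glucan, so I am not borrowing a value from cellulose or xyloglucan. An optimum for initial rate might mislead if the enzyme decayed during a long incubation, but two hours is stated to be within the linear range. The fastest rate should therefore also give the most labeled product.

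Succinate buffers well at 5.5, close to its second pKa of about 5.6. The 10 µL addition is diluted threefold by the glucan, but a neutral polysaccharide in water should barely shift the pH at an ordinary buffer strength. Nor do I expect the reaction pH to affect recovery, since every tube is acidified before ethanol precipitation. The heat-inactivated blanks go through the same washes and account for free oligosaccharide trapped in the pellet.

I am confident that the straightforward choice is right. Set the sodium succinate in step 2 to give pH 5.5 in the final 30 µL reaction, and run the outline as written.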